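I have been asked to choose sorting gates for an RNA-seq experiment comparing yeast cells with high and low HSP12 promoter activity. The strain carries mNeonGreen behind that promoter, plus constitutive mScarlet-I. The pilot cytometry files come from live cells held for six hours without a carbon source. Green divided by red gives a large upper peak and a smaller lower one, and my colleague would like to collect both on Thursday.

I should move the promoter onto mScarlet-I, recheck its induction, and gate unbudded singlets on red height divided by forward-scatter height. Carbon withdrawal strongly acidifies only some cells. Despite similar quoted pKa values, mNeonGreen fades in those cells while mScarlet-I stays bright, so identical promoter activity could give these two peaks. I might end up sequencing acidic cells and labeling them low expressers. Forward scatter gives me a size correction without that sensitivity. Thursday's sort should wait until I know whether the groups exist in red.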